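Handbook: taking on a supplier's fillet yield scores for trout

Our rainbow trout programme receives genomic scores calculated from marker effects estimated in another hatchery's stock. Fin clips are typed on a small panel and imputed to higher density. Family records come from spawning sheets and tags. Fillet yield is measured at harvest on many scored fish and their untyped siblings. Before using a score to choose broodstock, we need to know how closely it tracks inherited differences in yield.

1. Assemble three or more pedigree generations and all relatives' yields, excluding training fish, which would flatter the score.

2. Fit each score as mean + animal + residual, because every equation weights unreliable markers differently. Heritability clearly below one calls for checking tags, parentage and imputation.

3. Fit score and yield together by REML, with pedigree relationships, unstructured genetic covariance and fixed effects for yield. Their genetic correlation is the accuracy.

4. Always estimate both residual variances. Although scores come entirely from DNA, their errors need not follow family lines. Assuming no residual should cost about 30% of the correlation when score heritability is 0.5.

5. Include residual covariance whenever fish have both records, because omitting a positive one should exaggerate accuracy.

6. Fix the score's residual near zero and drop that covariance only if the variance converges to zero. Otherwise use that fit just for comparison, since the expected biases come from theory.

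7. Record accuracy, score heritability and their standard errors, because a few thousand yields may leave considerable uncertainty.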